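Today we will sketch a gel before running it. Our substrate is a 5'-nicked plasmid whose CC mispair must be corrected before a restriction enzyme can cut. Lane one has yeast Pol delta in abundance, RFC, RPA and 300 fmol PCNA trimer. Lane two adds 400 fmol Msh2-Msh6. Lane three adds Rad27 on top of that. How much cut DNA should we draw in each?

Most people draw the same background in the first two lanes and extra product in the third. Draw lane two almost empty instead. Pol delta alone restores the site by strand displacement, leaving a flap that slows one fragment. Msh2-Msh6 suppresses this through its PCNA interaction, without needing to bind the mispair, and our ratio of 400/300, about 1.3, should nearly abolish it. Rad27 brings product back, now with both fragments at normal size. So measure Rad27's contribution as lane three minus lane two. Subtracting lane one removes a background that has already disappeared.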